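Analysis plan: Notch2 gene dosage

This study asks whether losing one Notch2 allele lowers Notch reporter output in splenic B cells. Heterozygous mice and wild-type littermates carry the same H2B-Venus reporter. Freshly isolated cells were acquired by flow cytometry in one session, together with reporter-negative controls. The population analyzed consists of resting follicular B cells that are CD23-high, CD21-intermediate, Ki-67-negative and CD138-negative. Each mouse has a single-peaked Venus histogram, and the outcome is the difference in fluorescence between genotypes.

Venus can understate earlier Notch signaling when B cells move toward the plasma cell fate, because such cells are more often dim even at equal division number. It can also mislead in marginal zone cells, about half of which are dim despite high Hes1. Our population contains only resting follicular cells, which retain the reporter, and there is no stimulation or culture. We will therefore use the standard intensity comparison.

We will apply identical singlet, viability and subset gates to all files. For each mouse, we will take the median Venus intensity and subtract the median of the same population in reporter-negative controls. The mouse will be the unit of replication. We will compare genotypes in a linear model with litter as a blocking factor, reporting the difference, its 95% confidence interval and every animal's value.

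Division matching, CD138 binning and separate founder cultures are unnecessary here. Lower fluorescence in heterozygotes will be interpreted as lower accumulated Notch reporter output in follicular cells.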